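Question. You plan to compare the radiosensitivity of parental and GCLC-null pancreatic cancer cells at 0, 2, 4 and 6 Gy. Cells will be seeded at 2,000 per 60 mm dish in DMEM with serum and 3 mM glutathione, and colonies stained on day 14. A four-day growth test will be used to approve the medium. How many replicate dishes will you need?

Model answer. The medium is approved over a much shorter period than the experiment lasts. Support that is adequate for a few divisions can fail over many, and replication cannot recover information from empty controls.

Here, glutathione alone can sustain four days of knockout growth but almost no colonies. Surviving fractions would then be divided by a plating efficiency near zero, and bare irradiated dishes might be mistaken for extreme radiosensitivity.

The number of dishes therefore depends on fixing the medium first. Vitamin E is a poor bet, because these cells can die largely by apoptosis rather than ferroptosis, and glutathione ethyl ester may fail to replenish them. Give both genotypes fresh 3 mM reduced glutathione plus 100 µM β-mercaptoethanol. Since laboratories report mixed results, check unirradiated knockouts at 1,000–3,000 cells per dish, with and without β-mercaptoethanol, on days 10 and 17. Set seeding density and replicates from that plating efficiency and its scatter, allowing for poorer cloning than in parental cells. Thiols can affect radiation responses, so report the comparison as specific to this medium.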